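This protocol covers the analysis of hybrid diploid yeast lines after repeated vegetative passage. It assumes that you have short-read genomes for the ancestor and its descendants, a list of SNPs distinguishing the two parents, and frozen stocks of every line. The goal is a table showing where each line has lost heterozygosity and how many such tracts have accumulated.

Count a tract only if at least ten SNPs support it or it has been independently confirmed. Shorter runs, particularly those of two or three SNPs, can be diploid genotyping artifacts despite 70x coverage, unique mapping and indel realignment. Adjacent calls draw on the same reads, and true events are so scarce that a few errors matter.

1. Select markers heterozygous in the ancestor and callable in all lines. This keeps preexisting homozygosity and missing data out of the comparison.
2. Locate consecutive markers homozygous for one parent, then examine coverage for deletions or chromosome loss. Normal coverage argues against missing DNA but cannot prove homozygosity.
3. Apply the ten-SNP minimum before joining nearby runs. Record the remainder as unconfirmed, with no mechanism assigned and no contribution to rates. Use marker number, because a physically short tract can be well supported where SNPs are dense.
4. Sporulate several of these lines and sequence one complete tetrad from each, since haploid calls are more dependable. A true tract segregates 4:0. A 2:2 pattern, or an occasional 3:1 from meiotic conversion, means the diploid was heterozygous.
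5. For each SNP count, calculate contradicted tracts divided by tested tracts. Choose the smallest cutoff from which contradictions are absent upward. With no failures in n independent tracts, the 95% upper error bound is about 3/n.
6. Use that cutoff for all comparably sequenced lines, even those without four viable spores. Report shorter tracts separately if spores or Sanger sequencing confirm them.
7. Show how totals vary with the cutoff, because real short conversions will be missed. A run of k markers spans about (k − 1) times the mean spacing.
8. Interpret tracts cautiously. Many long internal ones may reflect repeated recombination or aborted meiosis followed by renewed growth.

The evidence for ten is narrow. Recalibrate when depth, marker density or technology changes, and independently verify any lower cutoff a newer caller seems to allow.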